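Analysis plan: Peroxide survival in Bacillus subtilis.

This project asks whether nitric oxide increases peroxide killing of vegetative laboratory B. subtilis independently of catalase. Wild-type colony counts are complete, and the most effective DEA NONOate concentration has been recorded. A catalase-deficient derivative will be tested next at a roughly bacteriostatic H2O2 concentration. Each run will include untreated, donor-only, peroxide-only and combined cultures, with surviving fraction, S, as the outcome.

The primary test will use the lowest donor dose that halts oxygen consumption. Secondary tests will extend fivefold higher and include the wild-type optimum. That optimum alone could mislead, because in catalase-deficient E. coli, respiratory sensitization saturates early and excess nitric oxide protects. There, 0.06 mM donor with 0.5 mM H2O2 exposes what 0.6 mM conceals.

Because Bacillus may differ, we will plot I = log10[S(both) / (S(donor) × S(H2O2))] at every dose without assuming monotonicity. Negative values will indicate sensitization. A null conclusion will require its absence throughout, including at neighboring peroxide concentrations.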